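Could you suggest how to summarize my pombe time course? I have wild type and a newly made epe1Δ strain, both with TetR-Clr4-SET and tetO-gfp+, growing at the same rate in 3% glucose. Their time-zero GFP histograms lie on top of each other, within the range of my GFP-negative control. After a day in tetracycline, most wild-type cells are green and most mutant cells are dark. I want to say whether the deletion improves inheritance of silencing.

Yes, you can read this as improved inheritance. Late dark fractions mislead when cells begin unequally silenced, as can happen with git3Δ or low glucose, and normalizing cannot repair that. Your strains began with matching, silenced distributions and divide at the same rate, so the usual analysis applies.

Set one off gate at the 99th percentile of the GFP-negative control. For each culture, divide the off fraction at 24 hours by the off fraction at time zero. Report that retention with its spread across replicates, and conclude that epe1Δ maintains silencing better after release.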